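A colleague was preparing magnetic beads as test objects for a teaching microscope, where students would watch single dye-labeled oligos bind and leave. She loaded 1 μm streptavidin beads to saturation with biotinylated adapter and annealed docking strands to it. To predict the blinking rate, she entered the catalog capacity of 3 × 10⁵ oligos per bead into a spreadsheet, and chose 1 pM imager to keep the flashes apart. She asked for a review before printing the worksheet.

The worksheet could overstate the blinking rate a thousandfold, leaving students watching nearly dark beads. This assembly route can yield only 10² to 10³ usable sites per bead. Crowding is an untested explanation, and only one product supports that range, so she should count her own. Adding adapter or sonicating is unlikely to help.

She should start at 500 pM for 30 minutes with 100 ms exposures, reducing the concentration if flashes overlap. Assuming the origami on-rate of 10⁶ M⁻¹ s⁻¹, each site averages k_on × c × t = 0.9 visits. Inclined illumination with an astigmatic lens will capture the full bead.

Next she should separate beads with DBSCAN and link nearby localizations in adjacent frames into single events. Simulating her imager's binding and release for a range of site numbers gives a curve that converts each bead's event total into sites, allowing for repeat visits and unvisited sites. Dividing events by 0.9 provides a rough check.

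Half-length movies and a second concentration should agree, while noncomplementary controls should barely blink. The spreadsheet should then use these origami-equivalent accessible counts with that same on-rate.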